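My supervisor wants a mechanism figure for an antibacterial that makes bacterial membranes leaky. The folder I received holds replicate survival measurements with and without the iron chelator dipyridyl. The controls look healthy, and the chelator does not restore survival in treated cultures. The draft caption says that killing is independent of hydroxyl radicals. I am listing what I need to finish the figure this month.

That caption must wait until I show that chelation lowered the radical signal during treatment. Healthy controls cannot establish this, because otherwise harmless dipyridyl can worsen the signal, DNA damage and killing when combined with a membrane-active compound. Reports differ, so I will test our combination.

I need two more panels. One will pair survival with hydroxyphenyl fluorescein cytometry in every condition, including unstained controls. The other will compare killing and signal aerobically and anaerobically, without chelator. Unless fluorescence falls in co-treated cells, my caption will call the dipyridyl result inconclusive.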